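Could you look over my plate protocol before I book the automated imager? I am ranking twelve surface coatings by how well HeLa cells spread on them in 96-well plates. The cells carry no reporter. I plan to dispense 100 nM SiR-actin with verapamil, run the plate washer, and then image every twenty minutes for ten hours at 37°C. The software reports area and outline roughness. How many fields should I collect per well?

Change the stain before settling the field count, because it could create the roughness you are scoring. SiR-actin grips and stabilises filaments. In HeLa cells, even 100 nM can give aggregates and blebs over six hours, and verapamil can bring blebbing on within one. Extra fields cannot average that away.

1. Order SiR-XActin, a separate compound that binds about a hundred times more weakly and labels HeLa cells evenly.
2. Dispense it at 0.5–1 µM in culture medium, with no verapamil, and allow two hours at 37°C.
3. Skip the plate washer, since this probe leaves cells quickly. Any medium you add later must contain it too.
4. First run a twelve-hour pilot with solvent-only wells. Compare outlines and blebbing in brightfield, and look for fluorescent clumps or thickened fibres. This matters because the evidence is largely qualitative and comes from the developers.

Keep the lowest dose that outlines most cells seen in brightfield. Then use the variation between pilot fields and wells to decide how much sampling you need.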